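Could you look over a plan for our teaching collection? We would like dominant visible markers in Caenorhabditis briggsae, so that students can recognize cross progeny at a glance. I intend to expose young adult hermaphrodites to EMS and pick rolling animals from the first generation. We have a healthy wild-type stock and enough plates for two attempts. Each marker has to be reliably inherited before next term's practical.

Move the exposure to about L2, timing the first molt on a pilot plate. EMS damage can take several divisions to become a mutation. After adult treatment, an F1 may therefore roll because of mutant skin cells while its germline remains normal. Young larvae allow fixation in the parent's growing germline, usually without large batches of identical mutants. Keep one line per parental plate, and require rolling F2s. I am extrapolating from limited C. elegans evidence, so check what fraction of your fertile rollers transmit before starting the second attempt.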